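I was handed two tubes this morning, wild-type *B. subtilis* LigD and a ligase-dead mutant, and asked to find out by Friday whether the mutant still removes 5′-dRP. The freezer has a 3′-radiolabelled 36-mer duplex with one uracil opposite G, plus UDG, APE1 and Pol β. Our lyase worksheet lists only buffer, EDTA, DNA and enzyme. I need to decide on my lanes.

What will LigD actually bind? APE1 will leave that template G unpaired, with the dRP hanging beside the gap. LigD apparently needs the upstream end brought flush with the downstream duplex before it releases the sugar. Our worksheet prevents that synthesis, so both proteins would probably look dead while Pol β reassured me.

I will therefore replace the EDTA with 0.6 mM MnCl₂ and give each protein 10 µM dCTP, 10 µM CTP or no nucleotide. The filling requirement rests only on endpoint gels, and the wild-type trio will check it in my hands.

I will incubate 60 nM protein with 1 nM DNA for 30 minutes at 30°C, add fresh NaBH₄ to 100 mM on ice, and run 20% urea-PAGE.

CTP favours sealing, and wild type may already be adenylated, so my product P must include 5′-phosphate, adenylated and ligated bands. Release is P/(P + remaining dRP), corrected against enzyme-free lanes. Those lanes are my negative controls, since losing ligase activity need not abolish the lyase.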